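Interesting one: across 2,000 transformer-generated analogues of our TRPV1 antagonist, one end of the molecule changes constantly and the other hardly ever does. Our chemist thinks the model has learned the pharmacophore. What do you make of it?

My first suspicion is a SMILES position effect. These models write left to right, and often copy the start faithfully while varying the end, especially with beam search or low temperatures. Training on aligned pairs, which often share their opening tokens, probably encourages this.

To check, write about 20 randomised SMILES of the antagonist, starting from different ends, and sample 100 analogues from each. Make sure preprocessing doesn't canonicalise them again and that validity holds up, then map the changes onto the parent's atoms.

If the variable region moves with string order, it's an artefact. Pooling those runs spreads changes everywhere, including the core. To keep the core, write it first and, if possible, force it as the output prefix, though reordering can backfire with models trained only on canonical SMILES.

If the same chemical end stays fixed, the preference is real, though it may just reflect common substitutions in the training data. I'd believe the pharmacophore explanation only if the conserved features also match measured TRPV1 structure-activity data.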